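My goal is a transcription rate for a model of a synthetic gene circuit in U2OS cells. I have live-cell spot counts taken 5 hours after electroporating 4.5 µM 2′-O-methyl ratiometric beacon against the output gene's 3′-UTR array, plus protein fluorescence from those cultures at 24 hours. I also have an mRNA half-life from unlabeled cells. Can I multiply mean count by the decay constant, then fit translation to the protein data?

Each spot appears when many beacons bind one transcript in a cell that is still making and degrading RNA. Your counts therefore describe probe-loaded cells. At your dose, some lines accumulate extra target mRNA and protein, probably through stabilization, although that mechanism is unproven. Multiplying an inflated count by the unlabeled decay constant would overestimate transcription, and the protein fit could be biased too.

Before fitting, compare loaded cells with cells electroporated without beacon, using quantitative RT-PCR and flow cytometry at 5 and 24 hours. The effect's size at early times is not established, so you need both. FISH on loaded cells alone would simply confirm the same pool.

Also test 0.05-5 µM and locate the plateau in the fraction of coding-region FISH spots that beacons detect at 5 hours. Repeat your measurements at the lowest plateau dose that preserves expression, likely near 0.4-0.8 µM.

Then, assuming steady state and allowing for missed spots, calculate transcription rate = mean count × ln(2)/half-life. Add growth dilution to the decay constant if it is appreciable.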